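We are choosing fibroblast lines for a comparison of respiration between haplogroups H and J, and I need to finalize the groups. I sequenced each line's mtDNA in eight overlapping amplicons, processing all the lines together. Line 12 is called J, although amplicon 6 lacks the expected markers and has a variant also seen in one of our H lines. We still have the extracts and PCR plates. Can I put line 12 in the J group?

The natural first move is to repeat amplicon 6 and keep the J assignment if it reads the same. But you would get that very result if line 12 were H and the other seven products came from a J line. Your respiration measurements would then go into the wrong group.

Set the PCR plates aside, because they would retain any exchange. From the original extract, amplify and sequence all of amplicon 6, including its overlaps, and at least one other amplicon containing sites that separate H from J. If DNA is plentiful, check diagnostic sites in all eight. Classify each new product by itself.

Most often, amplicon 6 will switch to match freshly confirmed J sequence, and you can replace it completely. If it holds and the other switches to H, resequence the entire genome before assigning the line. If both reproduce and fit one lineage, accept the oddities as private changes. If two lineages remain, investigate contamination or nuclear copies.

Finally, search the batch for the donor and a reciprocal swap, since a second line may also be misgrouped.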